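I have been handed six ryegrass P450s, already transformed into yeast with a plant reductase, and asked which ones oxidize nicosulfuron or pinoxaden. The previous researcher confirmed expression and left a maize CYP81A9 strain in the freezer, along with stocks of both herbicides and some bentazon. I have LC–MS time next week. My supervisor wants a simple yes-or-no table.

I am tempted to run everything one way, but either choice could put false noes in that table. Living yeast can miss nicosulfuron turnover, and microsomes can miss pinoxaden turnover. Uptake and exposure time are plausible explanations, though neither is established.

For nicosulfuron, I will begin with microsomes. Each 100 µL reaction gets 250 µg protein, 200 µM herbicide, and 1 mM NADPH in 50 mM Tris-HCl, pH 7.5. After 20 minutes at 28 °C, or up to 120 for weak activity, I will add one volume of acetonitrile:hydrochloric acid (99:1), spin, and analyze promptly. I need CYP81A9 converting nicosulfuron, plus empty-vector and no-NADPH blanks.

Pinoxaden needs more care, because I have no known oxidizer for it. Bentazon cannot stand in, and the expression records cannot vouch for a blank. Every microsomal negative therefore goes into a 24-hour feeding of induced cells, with empty-vector cultures for comparison. If those supernatants also lack product, I will write "not detected in either format" and note the missing positive control.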